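When more cells turn green with each increase in a drug's dose, it is natural to conclude that the drug switches on their reporter gene. With trans-Ned 19, the green can be the drug's own fluorescence. The false trend repeats faithfully, and is exposed by giving the same doses to cells without a reporter.

A falling signal can mislead too. Brain slices carrying the voltage indicator Archon1 can dim surprisingly fast under a lamp, although the protein is known for stability. The recording sums everything that shines, and the loss possibly belongs to the tissue's native fluorescence. In each example, a trend in total light need not be a trend in the intended emitter.

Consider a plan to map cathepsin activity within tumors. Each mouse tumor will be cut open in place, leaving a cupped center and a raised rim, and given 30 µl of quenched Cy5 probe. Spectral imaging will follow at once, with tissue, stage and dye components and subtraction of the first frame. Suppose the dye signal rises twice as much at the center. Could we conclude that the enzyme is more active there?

The regions differ in how much unreacted reagent they will gather over time. A background that changes along with the comparison imitates an effect, and subtracting its starting value removes only the constant part. Intact probe fluoresces weakly. As it runs into the hollow it adds light, like a rising drug dose, and as it leaves the rim it removes light, as fading tissue would. Equal enzyme activity could thus yield unequal curves, and the conclusion would be unsafe.

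No control specimen would reproduce that flow exactly. However, intact probe can differ in spectral shape from activated probe, so it should be unmixed as a separate component in every frame. Sample it on skin immediately after application, sample the activated form on tumor at maximal activation, and remove the corresponding autofluorescence from both. This shift is documented for a single Cy5 probe, so establish that yours exceeds replicate variation. Accept the regional difference only if it persists in the activated component and an inhibitor suppresses that signal.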